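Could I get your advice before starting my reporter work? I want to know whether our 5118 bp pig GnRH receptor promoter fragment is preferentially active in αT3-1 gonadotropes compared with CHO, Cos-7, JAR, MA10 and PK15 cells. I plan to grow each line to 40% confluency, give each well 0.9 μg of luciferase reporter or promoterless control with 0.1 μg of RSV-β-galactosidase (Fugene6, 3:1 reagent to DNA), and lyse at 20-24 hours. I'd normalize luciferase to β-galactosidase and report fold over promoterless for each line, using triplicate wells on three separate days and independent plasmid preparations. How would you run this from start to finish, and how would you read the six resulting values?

Let's start with what cancels. RSV strength and transfection efficiency will vary among these lines, but reporter and promoterless wells share the same normalizer within each line, so both largely drop out of our fold values.

Promoterless background doesn't cancel. Cryptic vector transcription could shift a line's value perhaps two- or threefold, enough to reorder similar lines but unlikely to manufacture a tenfold preference. We also need both readings clearly above untransfected lysate, so that we aren't dividing by noise.

We'd seed the day before, in six-well plates for example, and mix 3 μL Fugene6 with 1 μg total DNA per well in serum-free medium. After 15 to 20 minutes we add the complexes, then wash and lyse at 20 to 24 hours. We assay both enzymes in their linear ranges, subtract each line's untransfected background, average the triplicate ratios and calculate one fold value per line per day. We then compare log folds with αT3-1 by Dunnett's test, blocking by day.

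The plan works as written. A value near one means no detectable activity, and a few-fold suggests basal activity. If αT3-1 clearly exceeds all five others, as seems likeliest, we conclude that the fragment is preferentially active in gonadotrope-derived cells within this panel.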